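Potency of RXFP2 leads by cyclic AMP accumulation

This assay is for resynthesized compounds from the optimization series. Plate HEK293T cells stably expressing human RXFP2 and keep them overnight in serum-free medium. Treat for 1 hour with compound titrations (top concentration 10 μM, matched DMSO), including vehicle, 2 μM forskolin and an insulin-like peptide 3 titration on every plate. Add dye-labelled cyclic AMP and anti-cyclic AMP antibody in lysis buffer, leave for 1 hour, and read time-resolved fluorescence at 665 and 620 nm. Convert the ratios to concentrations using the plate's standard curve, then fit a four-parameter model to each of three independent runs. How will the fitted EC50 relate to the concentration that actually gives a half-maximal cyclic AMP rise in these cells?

I first want to know what quantity is being fitted. This is a competition assay, so the fluorescence ratio falls nonlinearly as cyclic AMP rises, and fitting raw ratios could displace the midpoint. Here the ratios are converted to concentrations first, which removes that distortion. Responses beyond the standard curve's useful range would still be poorly estimated, but the forskolin and peptide wells will show whether that is happening, and nothing given suggests it is.

Next I consider whether the compounds could fake a response. They remain in the well during detection, and anything that lowers the 665/620 ratio would look like cyclic AMP. However, delayed reading rejects ordinary compound fluorescence, and the ratio corrects much of any general attenuation. To shift the EC50 appreciably, a compound would need to quench one channel selectively or disrupt antibody binding enough to rival the real signal near its midpoint. For resynthesized leads from an optimization series, diluted further by lysis buffer, that is unlikely. Any effect would most likely appear near 10 μM, and an abnormal 620 nm signal would often expose it.

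I also think about receptor reserve, since overexpressed RXFP2 can give a half-maximal response at low occupancy. That could separate the EC50 substantially from binding affinity or potency in native tissue. But the question concerns cyclic AMP in these same cells, so their amplification is part of the quantity being measured.

I expect the fitted EC50 to match the applied concentration giving a half-maximal cyclic AMP rise at one hour, within ordinary assay variation of roughly twofold and without a systematic shift. For any compound that reaches a plateau within the titration, I would report the geometric mean of the three runs, with its maximum relative to insulin-like peptide 3.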